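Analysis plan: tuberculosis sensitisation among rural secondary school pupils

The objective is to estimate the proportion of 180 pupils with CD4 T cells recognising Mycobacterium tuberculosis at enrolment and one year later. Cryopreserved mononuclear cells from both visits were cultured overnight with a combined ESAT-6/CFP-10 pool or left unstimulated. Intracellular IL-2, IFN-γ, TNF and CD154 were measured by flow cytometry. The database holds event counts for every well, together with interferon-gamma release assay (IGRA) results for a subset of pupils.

Primary readout. Classification will rest on CD4 cells producing any of IL-2, IFN-γ or TNF, each cell counted once. Background-subtracted CD154 will not determine status. Under these culture conditions it can be detectable in many IGRA-negative people and fail to rise clearly on conversion, because subtraction removes neither the variability of a high background nor non-specific activation during stimulation. Until validated, a CD154-only rate is not even a lower bound on sensitisation.

Background review. The analyst will first plot the uncorrected unstimulated frequency of every marker at each visit.

Responder definition. Cytokine-positive and total CD4 counts in paired wells will be modelled with MIMOSA, a Bayesian mixture method. Should it be unavailable, one-sided Fisher's exact tests will be applied to positive and negative counts, with Benjamini–Hochberg adjustment. A sample must satisfy two conditions: its false discovery rate must not exceed 0.01, and its stimulated frequency must reach three times its unstimulated frequency. Prevalence at each visit will be responders divided by evaluable pupils.

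Secondary outputs. CD154 co-expression will be described among cytokine producers, and cytokine-negative CD154-positive cells will be listed separately without being declared either specific or artefactual. Memory and activation profiles will be limited to responders, since those proportions carry no background correction.

Validation. Support for the concern about CD154 is narrow, and experience elsewhere is mixed. The analyst will therefore compare both readouts between IGRA-negative and IGRA-positive pupils, and across visits in any who converted. An acceptable readout should separate the groups and increase with conversion. Unstimulated wells are no substitute for this comparison.

Interpretation. The definition sacrifices weak responses. It may miss around one in ten people with longstanding IGRA positivity and nearer a third of recent converters, which will be acknowledged when reporting change over the year.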